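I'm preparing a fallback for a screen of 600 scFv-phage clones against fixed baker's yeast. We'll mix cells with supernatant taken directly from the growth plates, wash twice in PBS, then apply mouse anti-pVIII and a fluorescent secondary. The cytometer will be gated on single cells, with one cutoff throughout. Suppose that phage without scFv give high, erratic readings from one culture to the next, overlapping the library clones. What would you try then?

Clumping is the first thing people blame with yeast, but your single-cell gate should deal with it. Look instead at the fact that nothing fixes how many particles enter each well. A small share of almost any particle will lodge on a surface, and when detection reagent is ample, that share gets labelled. The baseline then follows the input, leaving no single place to draw a line.

In your assay, each culture sets its own phage input, and washing leaves the whole dose of anti-pVIII available to whatever stays on the cells. Productive nonbinders would read too high. Raising the cutoff to exclude them could cost you real binders from poorer cultures.

My next experiment would be to omit the washes before the primary. On beads coated with tissue extract, that can yield a lower and more uniform background over 10^8 to 10^10 phage/mL. The probable explanation, still untested, is that suspended phage act as a sink for extra antibody and take it with them when removed. One would expect this competition to ruin the assay, but binders can still be picked out. A yeast wall is a different surface, so treat this as a lead.

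Make two matching dilution series of titred scFv-free phage spanning your likely yields. Wash one as usual. Give the other anti-pVIII at 1 µg/mL directly in the cell and phage suspension, shake for an hour at room temperature, then pellet, wash once and add secondary. Carry a known yeast binder through both if possible. Switch if the late wash levels the controls and leaves the binder distinct, and repeat the comparison if you ever increase the antibody.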